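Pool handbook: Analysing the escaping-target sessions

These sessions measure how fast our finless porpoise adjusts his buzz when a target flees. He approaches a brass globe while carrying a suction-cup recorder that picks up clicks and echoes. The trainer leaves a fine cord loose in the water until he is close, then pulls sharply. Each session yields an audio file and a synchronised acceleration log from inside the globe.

Each pull produces two events: the cord tightens and rotates the globe, and then the globe departs. Both register as acceleration, but rotation hardly alters the echo.

1. Plot echo range for successive clicks, because this shows what he could hear.
2. Measure latency from the bottom of the V, where range switches from decreasing to increasing. Acceleration can begin some 100 ms sooner, enough to double the result.
3. Use the log for pull strength, because harder pulls tend to bring large responses earlier. Remove gravity and take the root mean square over 500 ms from the first transient.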